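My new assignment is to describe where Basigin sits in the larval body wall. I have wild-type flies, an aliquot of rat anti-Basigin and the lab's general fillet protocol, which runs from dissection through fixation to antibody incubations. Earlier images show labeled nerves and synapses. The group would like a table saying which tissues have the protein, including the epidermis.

Epidermal Basigin can be invisible to this antibody after fixation, even when neurons and synapses in the same fillet stain well. I therefore cannot enter "absent" on the strength of those internal controls.

I will reverse the order, putting primary on living fillets for 15 minutes at room temperature, at 1:100 in detergent-free saline, before rinsing and fixing. Afterward I will substitute Tween-20 for Triton X-100, a reported requirement that cannot rescue the signal by itself. Since the evidence is qualitative, I will run fixed-first fillets alongside and judge the epidermis directly.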